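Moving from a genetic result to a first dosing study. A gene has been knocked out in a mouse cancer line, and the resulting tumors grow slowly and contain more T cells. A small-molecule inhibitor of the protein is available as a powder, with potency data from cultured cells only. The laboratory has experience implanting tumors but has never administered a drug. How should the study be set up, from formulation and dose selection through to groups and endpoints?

Run a small tolerability and exposure pilot before testing efficacy, because potency in culture cannot tell you the mouse dose.

1. Add dosing to the animal protocol and arrange gavage training with veterinary staff. Ask the supplier for any animal data and known off-target activities, and budget powder: 20 mice weighing 20 g, given 50 mg/kg for 21 days, need 420 mg before pilots and waste.
2. Test formulations on a few milligrams. I'd start with an oral suspension in 0.5% methylcellulose and 0.1 to 0.2% Tween 80, given at 10 mL/kg. For a solution, try 10 to 20% hydroxypropyl-beta-cyclodextrin, which also suits intraperitoneal dosing if oral absorption is poor. Correct for salt form, prepare fresh and mix between mice.
3. Give single doses of roughly 10, 30 and 100 mg/kg, escalating as tolerated. Sample plasma at about 0.5, 2, 6 and 24 hours, with three mice per point. Aim for unbound levels above the cellular IC90 for much of the interval, dosing twice daily if clearance is fast.
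4. Treat three tumor-bearing mice per dose, plus vehicle, for five to seven days. Weigh daily and follow approved stopping rules, commonly 15 to 20% weight loss. Measure a tumor marker of target inhibition at peak and trough, using the knockout as a reference. Choose the lowest tolerated dose giving sustained inhibition.
5. For efficacy, use the same immunocompetent strain and randomize at 50 to 100 cubic millimeters to vehicle or inhibitor, about ten mice each. Add knockout tumors with and without drug to look for host or off-target effects.
6. Dose for two to three weeks, measuring blind three times weekly, with growth rate as the primary endpoint. Harvest another five or six mice per group around treatment day five for CD45+ cells and T cells per gram, before sizes diverge greatly, and count again at endpoint.

Unlike the knockout, the drug also reaches leukocytes and may reduce them even while growth slows and weight holds. This varies by compound and model, so check the counts, adding blood and spleen if they fall.

If no tolerated dose inhibits the target, change the route or compound before proceeding. If growth slows, test both drug and knockout with CD8 depletion or in Rag2-deficient mice. Claim a shared mechanism only if immune dependence and direction of infiltration both match. Otherwise, try another compound.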